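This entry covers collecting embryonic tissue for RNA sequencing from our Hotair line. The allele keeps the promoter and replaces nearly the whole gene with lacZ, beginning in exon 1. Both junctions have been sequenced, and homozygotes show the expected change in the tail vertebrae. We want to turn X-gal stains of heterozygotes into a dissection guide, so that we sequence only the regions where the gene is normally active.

A guide drawn straight from these stains would probably omit the very tissues you need. At Hotair, a near-complete replacement gives the knockout phenotype yet fails as a reporter, whereas a small replacement starting in exon 2 reports faithfully.

1. Confirm the breakpoints and identify the allele behind any reference image, because an exon 2 pattern does not predict ours.
2. Pilot about five heterozygotes near embryonic day 12.5, staining for up to 24 hours. Include wild-type littermates to show background and a proven lacZ line to test the reagents. Expect little or no specific staining.
3. Run in situ hybridization on stage-matched wild types, including the tail bud and genital tubercle. If the RNA is present and the control stains, blank heterozygotes implicate the allele. If the RNA is absent too, try other ages.
4. Draw the dissection guide from the RNA pattern, and cut by anatomical landmarks. Keep the deletion for the sequencing itself, since it remains a useful null.

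Direct evidence of this failure comes from one locus, so pilot other exon 1 lines before judging them.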